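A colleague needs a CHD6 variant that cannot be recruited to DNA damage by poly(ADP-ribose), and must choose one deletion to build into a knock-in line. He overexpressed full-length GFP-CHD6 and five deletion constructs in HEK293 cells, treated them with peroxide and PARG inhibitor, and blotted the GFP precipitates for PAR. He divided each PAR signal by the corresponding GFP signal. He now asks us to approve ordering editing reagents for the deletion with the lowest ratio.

The order should wait. Each ratio depends both on how well a construct associates with PAR and on how much PAR its cells produced. Overexpressed CHD6 strongly depresses that production, even under PARG inhibition, and the deletions may retain this effect to different degrees. The lowest scorer could bind perfectly well, and months could go into editing the wrong region.

First, blot total PAR for every construct and GFP alone after an hour with 5 µM PARG inhibitor, with and without 1 mM peroxide. If induction is suppressed or uneven, set the ratios aside and give every variant the same supply of polymer:

1. Express each construct, GFP alone, and GFP-CHD4 separately, omitting peroxide.
2. Harvest into cold 50 mM Tris pH 7.5, 150 mM NaCl, 0.2 mM EDTA, 1% NP-40 and 1 mM DTT with protease, PARP and PARG inhibitors. Sonicate briefly and spin out debris.
3. Incubate streptavidin-agarose with 50 µL of 10 µM biotin-PAR or free biotin in PBS for 30 minutes at 4°C. If available, use biotinylated H3K9me3 peptide on a third set as another CHD6 ligand.
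4. Block for 15 minutes with 80 µM biotin, then wash twice.
5. Combine 5 µL of packed beads with 2 mg of extract and rotate for two hours at 4°C.
6. Wash up to five times with lysis buffer, elute in hot SDS sample buffer, and detect GFP in all inputs and eluates.

Full-length CHD6 and CHD4 should bind PAR beads but not biotin beads, and GFP should bind neither. Then favor a well-expressed deletion that loses PAR capture. Retained H3K9me3 capture argues against general misfolding, although the deleted region could still act through a bridging protein.

Before ordering, test that variant by laser micro-irradiation. It should lack the PAR-dependent recruitment of the full-length protein, which is the component abolished by PARP inhibition and prolonged by PARG inhibition.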